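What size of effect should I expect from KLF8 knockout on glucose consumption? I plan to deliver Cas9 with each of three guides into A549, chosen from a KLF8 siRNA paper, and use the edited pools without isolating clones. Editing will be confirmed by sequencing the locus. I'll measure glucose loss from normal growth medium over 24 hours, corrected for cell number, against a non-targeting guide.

Best answer: Most people would warn about metabolic differences between clones, but using pools largely takes care of that. Look instead at how you know that the gene is active. You picked the system by reputation, and your confirmation step can succeed whether or not it makes any product. With that combination, an intervention can be technically perfect and remove nothing that the cell was using.

A silent gene can be edited, so your sequencing may look excellent. But KLF8 transcripts are almost missing from untreated A549, at less than half a part per million, and some thirty-fold or more below the modest housekeeping transcript TBP. Expect no KLF8-dependent change. A difference would more probably come from off-target cutting or the stress of editing, and a flat result wouldn't show that KLF8 is irrelevant to glucose use. This doesn't prove the paper wrong, since stocks differ, but it makes A549 a poor bet for either siRNA or knockout.

Hold off ordering guides until you have a line that expresses the gene. Download control samples from several studies on other subjects, which weren't selected for any KLF8 result. Convert KLF8 to parts per million of the protein-coding total, and reject lines that keep falling below one while TBP is well detected. Test the survivors and your own A549 in the assay medium, inspecting raw qPCR Ct values and blotting with an antibody validated on positive and negative lysates. Edit only where both RNA and protein are convincing.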